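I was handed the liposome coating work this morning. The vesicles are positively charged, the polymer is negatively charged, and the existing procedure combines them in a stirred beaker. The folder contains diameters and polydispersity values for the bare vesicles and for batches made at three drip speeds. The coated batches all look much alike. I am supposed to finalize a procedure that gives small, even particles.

Most people would pick the handiest drip speed and move on. But all three could be clumping equally, probably because early vesicles turn negative and catch the positive latecomers. I'll shoot the whole dose into excess polymer under hard stirring, and compare replicates against dripping and about 250 µL/s. Only if the fastest addition improves neither size nor polydispersity will I call speed irrelevant. If clumps survive, I'll try both less and more polymer, since a shortage causes aggregation but extra isn't always helpful.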